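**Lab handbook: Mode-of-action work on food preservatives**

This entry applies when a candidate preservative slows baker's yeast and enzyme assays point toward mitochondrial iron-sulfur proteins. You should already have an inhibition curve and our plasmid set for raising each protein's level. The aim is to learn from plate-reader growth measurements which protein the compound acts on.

Most people reach for the healthiest strain, but it may mask protection by extra protein.

1. Pilot one likely target against empty vector in both BY4741 and W303 under partial inhibition. BY4741's mild Hap1 defect exposes ferredoxin rescue from copper, but other compounds may behave differently.
2. Screen in whichever host shows protection, since negatives there mean more.
3. Leave antioxidant genes intact, since losing them can erase protection or make overexpression harmful.
4. In W303, test partly disabled alleles at a barely inhibitory dose, since hypersensitivity can expose targets that overexpression misses.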